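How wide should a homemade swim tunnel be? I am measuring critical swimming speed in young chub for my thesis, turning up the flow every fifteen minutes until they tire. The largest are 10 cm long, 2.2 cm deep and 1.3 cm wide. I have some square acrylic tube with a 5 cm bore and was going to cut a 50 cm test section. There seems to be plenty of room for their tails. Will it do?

Buy wider tube. Your fish's cross-section, π × depth × width / 4, is 2.25 cm², or 9% of the bore. Despite satisfying the familiar 10% rule and clearing the tail, that can reduce critical speed by upwards of a fifth. The textbook correction leaves most of the error behind.

Use side = √(fish area/blockage fraction), rounding up. You need 11 cm for 2%, which is best for accuracy, or 7 cm to get under 5%. The latter is just a precaution extrapolated from carp, so check it against the wider size using matched fish.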